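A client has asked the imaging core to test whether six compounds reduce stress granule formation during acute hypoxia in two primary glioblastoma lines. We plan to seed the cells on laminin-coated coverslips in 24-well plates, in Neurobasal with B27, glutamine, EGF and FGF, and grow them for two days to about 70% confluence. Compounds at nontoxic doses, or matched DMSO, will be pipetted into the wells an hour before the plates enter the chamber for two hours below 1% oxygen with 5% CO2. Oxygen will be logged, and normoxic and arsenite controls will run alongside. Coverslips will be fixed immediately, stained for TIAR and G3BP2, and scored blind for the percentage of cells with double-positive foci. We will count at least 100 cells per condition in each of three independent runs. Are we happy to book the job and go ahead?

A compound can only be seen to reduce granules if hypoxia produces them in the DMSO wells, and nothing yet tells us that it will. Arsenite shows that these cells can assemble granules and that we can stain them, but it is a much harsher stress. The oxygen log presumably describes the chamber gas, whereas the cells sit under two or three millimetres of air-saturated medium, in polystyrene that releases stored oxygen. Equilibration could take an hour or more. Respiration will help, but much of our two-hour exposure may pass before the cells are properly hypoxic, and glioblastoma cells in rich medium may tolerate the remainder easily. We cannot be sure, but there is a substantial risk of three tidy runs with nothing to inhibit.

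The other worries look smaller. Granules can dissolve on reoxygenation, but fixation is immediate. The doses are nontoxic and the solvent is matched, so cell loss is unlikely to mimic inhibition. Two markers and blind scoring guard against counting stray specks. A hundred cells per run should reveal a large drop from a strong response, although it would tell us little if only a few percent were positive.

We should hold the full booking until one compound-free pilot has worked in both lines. Before designing it, we should ask whether anything besides leftover oxygen could protect these cells. If the medium itself suppresses the response, varying only the exposure could wrongly suggest that the lines cannot respond. General principles would not identify the component responsible. It took experimental testing to find that pyruvate can block granule formation in acute hypoxia, and Neurobasal contains it. Deoxygenation would leave it there. Support for this effect is limited, so adding pyruvate back will tell us whether it matters in these lines.

The pilot will compare our growth medium, pyruvate-free high-glucose DMEM with glutamine and no serum, and the same DMEM plus 1 mM pyruvate. We will rinse and switch an hour beforehand, then remove half the volume just before the two-hour exposure to shorten the oxygen lag, treating normoxic wells identically. If pyruvate-free wells respond clearly against a quiet normoxic baseline, we will book the job that way, adding compounds or DMSO at the switch.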